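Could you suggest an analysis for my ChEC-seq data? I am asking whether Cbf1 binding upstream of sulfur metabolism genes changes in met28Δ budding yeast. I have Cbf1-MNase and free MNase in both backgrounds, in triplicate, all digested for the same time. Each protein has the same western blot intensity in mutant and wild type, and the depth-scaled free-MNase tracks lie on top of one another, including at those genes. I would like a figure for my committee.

You can divide by the genotype-matched free MNase as usual. That calculation misleads when a mutation changes the control's expression or cutting, because a shifted denominator then passes for altered binding. In such cases, each gene's transcription end site in the same library can serve as the reference instead. Your blots and superimposed tracks show that the control is stable, and your fusion level is steady too.

Sum the signal in the 500 bp upstream of each start site, taking strand into account, and convert it to counts per million. Average replicates that agree, and leave out windows where control counts are too sparse for a stable ratio. Calculate log2(Cbf1-MNase/free MNase) for each genotype, then subtract the wild-type value from the mutant value.

Fix your sulfur gene list before looking at the differences. For the figure, plot its enrichment in both genotypes next to that of the other Cbf1 targets, and compare the differences between the two sets with a Wilcoxon rank-sum test. A reproducible fall can be read as reduced relative Cbf1 binding.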